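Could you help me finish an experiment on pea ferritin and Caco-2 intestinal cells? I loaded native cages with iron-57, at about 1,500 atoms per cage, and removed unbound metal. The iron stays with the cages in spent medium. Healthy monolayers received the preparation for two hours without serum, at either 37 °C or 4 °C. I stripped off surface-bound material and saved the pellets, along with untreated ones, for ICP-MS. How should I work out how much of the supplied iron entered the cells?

Use the ordinary tracer calculation on the pellets you have.

Ferritin uptake can be missed when the label sits on the protein. A few GFP molecules then represent thousands of iron atoms and may interfere with receptor binding, which makes recovery of iron-starved cells a better test. You have labeled the iron itself inside a native shell. Your signal scales with the metal taken up, and there is no surface tag to get in the way, so healthy monolayers are suitable.

1. Digest the pellets in trace-metal-grade nitric acid alongside reagent blanks.
2. Measure iron-56 and iron-57 with calibration standards and interference correction.
3. For a highly enriched tracer, calculate excess iron-57 as measured iron-57 minus the product of measured iron-56 and the untreated cells' 57/56 ratio.
4. Divide by the tracer's iron-57 fraction and normalize to cell number or protein.
5. Subtract the 4 °C value as an estimate of residual surface binding.

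Report uptake with its variation across independent cultures. If it is indistinguishable from background, your detection limit gives a meaningful upper bound.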